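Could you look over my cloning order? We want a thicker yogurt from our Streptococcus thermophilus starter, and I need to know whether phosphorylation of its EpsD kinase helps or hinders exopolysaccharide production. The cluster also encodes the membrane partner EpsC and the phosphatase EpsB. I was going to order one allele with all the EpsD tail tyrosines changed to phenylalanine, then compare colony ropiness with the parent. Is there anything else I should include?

First, order an EpsD allele with its tail untouched and its Walker A lysine, identified by alignment, changed to alanine. This stops catalysis while retaining a protein that export may need. Your proposed allele removes hydroxyls that may link subunits. Phosphorylation can break those links too, so you could end up imitating the state you meant to prevent.

Next, delete epsB in both the parent and the lysine mutant. Measure isolated polymer from all four strains, because ropiness can miss gains.

A rise with dead EpsD and a fall without EpsB means phosphorylation hinders production, while the reverse means it helps. Two falls could reflect cycling, lost protein or impaired nucleotide binding. Expect the double mutant to follow dead EpsD if EpsB simply opposes it.

Blot for EpsD and phosphotyrosine, confirming inactivation between the two epsB deletions, where EpsB cannot erase the signal.

Trust the phenylalanine allele as a mimic only if it matches dead EpsD. Evidence for the reversal is narrow, and your starter may well need kinase activity, possibly on other targets.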